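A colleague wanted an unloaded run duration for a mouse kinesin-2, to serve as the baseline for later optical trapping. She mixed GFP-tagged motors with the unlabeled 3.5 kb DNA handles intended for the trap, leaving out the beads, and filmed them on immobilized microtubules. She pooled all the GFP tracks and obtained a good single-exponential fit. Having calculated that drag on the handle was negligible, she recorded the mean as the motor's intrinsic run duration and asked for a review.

The drag calculation is fine, but it does not establish that the handle leaves durations unchanged. DNA this long diffuses roughly ten times more slowly than a bare motor. After detaching, a motor with a handle lingers near the microtubule and has more opportunity to rebind. The gaps are far shorter than a frame, so several runs can appear as one. Her pooled mean mixes these events with an unknown share of bare-motor runs.

I recommend repeating the measurement as follows.

First, allow for runs about 1.5 times the bare duration, with movies, dye lifetimes and microtubules long enough to capture the tail if the mean doubles. That estimate rests on limited kinesin-1 evidence, with rebinding inferred, so kinesin-2 needs its own measurement.

Second, and most importantly, label the handle in another color. Score colocalized tracks separately and use handle-free motors as the internal control. If most motors lack DNA, pooling will conceal the effect.

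Third, fit both populations with an identical minimum duration and bootstrap the ratio of their means.

Fourth, interpret the ratio through τ_cargo = τ_bare/(1 − p), where p is the probability that the handle converts an escape into an unseen rebinding. This assumes brief gaps and an unchanged intrinsic detachment rate. A p of one third adds half to the duration. Her good fit offers no reassurance, because merged runs are still exponential.

Fifth, verify that velocities match and that handles alone do not stick to microtubules. Shorter handles or higher salt should lower the ratio if rebinding is the cause.

Finally, she should report the bare duration alongside the handle value and apply no such factor to the trap data. Under tension, recoil reveals detachments as backward slips, provided they exceed the detection limit. An inflated baseline would exaggerate how much load shortens attachment.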